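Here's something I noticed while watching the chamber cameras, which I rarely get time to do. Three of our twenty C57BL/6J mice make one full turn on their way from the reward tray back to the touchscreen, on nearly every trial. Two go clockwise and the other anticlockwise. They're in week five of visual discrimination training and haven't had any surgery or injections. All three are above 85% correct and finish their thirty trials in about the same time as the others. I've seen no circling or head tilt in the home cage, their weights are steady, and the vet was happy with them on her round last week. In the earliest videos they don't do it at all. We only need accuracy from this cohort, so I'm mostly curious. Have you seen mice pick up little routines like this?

Little routines like this are well known in operant work, and yours sound harmless. They appeared with training, occur at one point in the trial and are absent in the home cage, all of which points to a learned habit.

The usual explanation is accidental reinforcement, often called superstitious behaviour. A mouse happens to turn on leaving the tray, makes a correct choice and gets rewarded for the whole sequence. At over 85% correct, the turn is nearly always followed by food and costs almost nothing, so there's little pressure to drop it. Skinner described something similar in pigeons in 1948, including one that turned anticlockwise between feeds. It may also fill the intertrial interval or line the mouse up with the screen, with the direction reflecting each animal's side preference.

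I'd keep all three in and carry on as you are. It would only need another look from the vet if the turning spread to the home cage or came with a head tilt or poor balance. Do save a clip and note their IDs, since the turn could add a little to response latencies if anyone analyses those later.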